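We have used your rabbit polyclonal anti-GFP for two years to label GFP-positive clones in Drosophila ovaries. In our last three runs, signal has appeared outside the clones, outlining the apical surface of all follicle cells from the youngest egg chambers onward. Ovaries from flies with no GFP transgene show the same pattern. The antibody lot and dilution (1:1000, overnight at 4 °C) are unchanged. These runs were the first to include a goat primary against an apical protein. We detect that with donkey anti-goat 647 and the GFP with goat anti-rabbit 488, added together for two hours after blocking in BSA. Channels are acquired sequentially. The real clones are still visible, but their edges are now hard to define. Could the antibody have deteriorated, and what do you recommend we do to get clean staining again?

Your antibody is probably fine. The donkey anti-goat 647 will bind your goat anti-rabbit 488, and because it has two binding arms, it can tether that secondary to the apical goat primary. That explains green apical signal without GFP.

Replace the goat anti-rabbit with donkey anti-rabbit 488, cross-adsorbed against goat, at about 1:500. Keep blocking in BSA or use 5% donkey serum, never goat serum.

To confirm, stain GFP-negative ovaries with your current mix, omitting the anti-GFP. The apical 488 signal should persist, then vanish when you also omit the anti-goat.

While waiting for the new secondary, apply the anti-goat first, wash four times for 15 minutes, then add the goat anti-rabbit. Some capture can remain, so include a GFP-negative control.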